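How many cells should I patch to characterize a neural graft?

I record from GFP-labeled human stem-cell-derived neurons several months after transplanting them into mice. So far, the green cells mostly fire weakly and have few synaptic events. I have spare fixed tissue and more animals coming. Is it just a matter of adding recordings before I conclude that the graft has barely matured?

First stain for human nuclear antigen and NeuN, select double-positive cells with GFP hidden, and measure the fraction f whose native fluorescence would permit patching. Reporters can be silenced as neurons differentiate, even at AAVS1, so additional green recordings could keep missing mature cells. How much this matters is poorly established.

If a proportion v of green neurons has input, the graft-wide value lies between f × v and f × v + 1 − f, before sampling error. Unless f is near one, also patch dark cells, filling them to confirm human identity afterward.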